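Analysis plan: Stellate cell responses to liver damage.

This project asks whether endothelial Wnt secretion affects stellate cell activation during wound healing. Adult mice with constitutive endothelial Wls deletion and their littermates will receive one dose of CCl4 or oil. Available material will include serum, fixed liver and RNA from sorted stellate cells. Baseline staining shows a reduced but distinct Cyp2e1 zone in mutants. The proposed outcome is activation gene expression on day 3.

Cyp2e1 staining does not establish that a liver will be injured. Animals lacking endothelial Wls before a single CCl4 exposure can resemble oil-treated mutants, so quiet stellate cells could simply reflect an absent wound.

We will therefore analyze injury before expression. Day 2 ALT/AST and day 3 necrosis will be compared with each genotype's oil baseline, and those changes will then be compared between genotypes. Because protection is thinly documented, a pilot will include earlier serum sampling. Any added zonation line will be assessed separately, as such mutants can have partial or full injury.

If damage differs, we will not attribute expression differences to healing alone. That question will move to a Cdh5-CreERT2;Wls(f/f) cohort receiving CCl4 first and three daily tamoxifen doses afterwards. Cre-only mice will follow the same schedule, and both genotypes will have oil groups given tamoxifen. Stellate cell responses will be interpreted once enzymes and histology show comparable starting damage. Conclusions will apply to this acute dose and to endothelium broadly, since the driver cannot distinguish sinusoidal from central vein sources.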